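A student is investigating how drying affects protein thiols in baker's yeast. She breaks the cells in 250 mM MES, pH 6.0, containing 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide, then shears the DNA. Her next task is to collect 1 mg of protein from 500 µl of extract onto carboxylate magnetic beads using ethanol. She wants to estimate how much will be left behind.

The usual approach is to raise the pH to at least 7, assuming that binding will otherwise fail. That assumption can exaggerate the loss severalfold.

**1. How much loss should she anticipate, and why?**

She should anticipate about a tenth or less. In this technique, SP3, ethanol probably strips away some detergent and aggregates unfolded proteins onto the beads, while concentrated MES screens repulsion. Neither negative charge nor solubility in the folded state predicts the outcome well.

**2. How should she set up binding?**

She should leave the pH and N-ethylmaleimide alone, mix the extract with 5 mg of drained beads, and add 500 µl of absolute ethanol. After five minutes of shaking and two on the magnet, she saves the liquid and washes the beads five times with 80% ethanol.

**3. How can she confirm the estimate?**

Support comes from albumin and mammalian lysates, so yeast deserves a check. Using matrix-matched standards, she calculates the saved liquid's concentration times its volume, divided by 1 mg. Peptide yield cannot substitute, because it includes later losses.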